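Yeast in a continuous culture divide at all hours. A simplified model with discrete generations can nevertheless match a strongly beneficial variant's spread, because it hides its timing errors in an inflated rate of variant formation.

In muscle MRI, fixing water's unobstructed diffusion rate too high makes the tissue seem more confining than it is. The software responds with thinner fibres and leakier membranes, all within believable limits. In each case, the estimates pay for a rigid assumption.

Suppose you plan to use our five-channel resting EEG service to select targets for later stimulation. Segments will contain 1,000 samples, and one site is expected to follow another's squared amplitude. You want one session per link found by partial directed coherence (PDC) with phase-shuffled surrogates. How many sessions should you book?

That count also comes from an inflexible model, whose errors can surface in its estimates. PDC permits only linear influences, and probably substitutes other electrodes for the squared input. False links can then appear across the montage and pass surrogate testing, wasting sessions.

Experience elsewhere is mixed, so check before booking. Ask us for partial mutual information on mixed embedding (PMIME), which accommodates nonlinearity. A much denser, conflicting PDC network puts every PDC target in doubt. However, PMIME can fail when coupling is confined to bands, as it may be in EEG, so request matched simulations of both. If coupling seems both nonlinear and band-specific, treat the targets as unresolved and postpone booking.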